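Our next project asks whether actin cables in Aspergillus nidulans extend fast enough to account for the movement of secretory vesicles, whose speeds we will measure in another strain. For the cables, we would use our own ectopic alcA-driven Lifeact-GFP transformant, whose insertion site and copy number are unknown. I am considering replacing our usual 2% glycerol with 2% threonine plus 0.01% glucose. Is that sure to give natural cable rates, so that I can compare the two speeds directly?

A hurried comparison could conclude that vesicles far outrun cables when much of the gap comes from the label. On glycerol, this type of strain can make enough Lifeact to stabilize cables and slow them about sixfold, while still forming normal-sized colonies.

No, the mixture is not sure to work in your transformant. It lowers expression and largely restores dynamics in SNT95, but extra copies or a highly active insertion site may shift the glucose level you need. Start with it, and check it this way.

1. Set up minimal medium with 2% threonine and 0.01% glucose, plus neighbouring glucose levels such as 0.005% and 0.02%. Include a 2% glycerol culture, and grow them all overnight at 28°C.

2. Pipette the glucose from an accurate stock. Threonine without it produces swollen tips and excess branching, whereas 0.1% or more leaves you almost nothing to see.

3. Alongside these, grow a strain with single-copy alcA-driven GFP-tropomyosin at the native locus. Keep it on 2% glycerol, because it gives no clear cables in the mixture. Do not combine the markers in one cell, where they could agree on an artificially slow rate.

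4. Film each culture for 30–60 s at intervals of 100–200 ms. Expect the mixture to cost over nine-tenths of the Lifeact tip fluorescence, so judge it by whether you can follow cable ends.

5. Record tip shape and brightness, and measure lengths and extension rates only for cables in focus. Plot the rates against brightness and compare them with the tropomyosin reference. Somewhat longer cables with Lifeact are expected even when the medium works.

If dimming makes the cables faster and shorter, use the dimmest trackable condition for your vesicle comparison and report the reference rate beside it. If they remain slow or become invisible first, postpone the comparison until you have rates from a verified single-copy transformant or GFP-tropomyosin.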